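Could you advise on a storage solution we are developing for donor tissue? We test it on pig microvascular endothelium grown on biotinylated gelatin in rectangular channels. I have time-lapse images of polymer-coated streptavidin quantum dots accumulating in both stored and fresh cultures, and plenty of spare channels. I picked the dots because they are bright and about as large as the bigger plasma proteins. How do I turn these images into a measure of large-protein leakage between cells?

You will need a protein tracer for that question. Matching diameters predicts similar permeability only if the probes cross by the same route, and your dots probably go through cells as opposed to between them. Even a resting monolayer can give an apparent dot permeability some four times that of an albumin-sized protein, and over ten times that of a large one. You could therefore mistake sound junctions for damaged ones.

1. Run FITC-avidin and phycoerythrin-NeutrAvidin in spare stored and fresh channels, each near 0.1 µM in 1% albumin. First verify linear detection and ample binding capacity without cells.
2. Record luminal intensity I₀, then measure captured intensity I in that segment at two-minute intervals for twenty minutes, flushing before each image.
3. Compute P = (dI/dt)(V/A)/I₀, taking V/A as ab/[2(a+b)] from channel width and height. Judge storage damage from these protein values.
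4. Superimpose your existing dot images on cell boundaries. Signal spread across cell bodies would suggest transcellular passage. This check matters because the behavior is not established for pig cells.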